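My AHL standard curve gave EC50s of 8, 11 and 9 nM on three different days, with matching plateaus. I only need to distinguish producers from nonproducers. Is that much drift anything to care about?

No, that is very good reproducibility. Your EC50s span less than 1.4-fold, and twofold differences between days are common in whole-cell bioassays. With matching plateaus as well, you can go ahead and screen.

On each plate, include sterile medium, a known nonproducer, a known producer and AHL standards at about 10 nM and a saturating concentration. Cell-free supernatant at 10% of the well volume is a sensible starting point. Set your cutoff beforehand, for example at least twice the negative control signal and more than three standard deviations above it, after correcting for OD. Retest borderline isolates from a fresh culture.

False negatives deserve more attention than the drift. AHLs undergo ring opening at alkaline pH, which old LB cultures readily reach, so harvest around early stationary phase or buffer with 50 mM MOPS at pH 6.5 to 7. Your reporter also detects only a range of acyl chain lengths. If a particular negative matters, spike its supernatant with 10 nM standard to check for interference, then try a second biosensor with a different range.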